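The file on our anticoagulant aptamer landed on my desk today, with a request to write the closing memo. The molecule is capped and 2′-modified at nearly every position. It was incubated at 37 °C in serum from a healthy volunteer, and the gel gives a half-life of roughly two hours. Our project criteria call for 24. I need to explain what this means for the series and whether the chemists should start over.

All that serum came from one person. Human sera can shift such a half-life more than tenfold, so an approved aptamer might have failed too. Before closing anything, I will run ours beside pegaptanib's oligonucleotide, matched for PEG and capping, in at least three separate, unheated sera, sampling from five minutes to 24 hours. Within each, I will divide our half-life by the benchmark's. A ratio of at least one in the harshest serum, with adequate survival elsewhere, argues for continuing. That rule is provisional, so I will repeat close results.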